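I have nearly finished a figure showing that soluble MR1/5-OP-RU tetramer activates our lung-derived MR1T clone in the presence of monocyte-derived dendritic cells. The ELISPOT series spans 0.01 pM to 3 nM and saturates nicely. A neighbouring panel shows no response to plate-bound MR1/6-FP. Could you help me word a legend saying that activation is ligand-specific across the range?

That sentence needs one more experiment. MR1/6-FP can be inert on a plate yet stimulate a clone at high doses with dendritic cells, which internalize it, so your neighbouring panel cannot support the claim.

Repeat the coculture with both soluble tetramers at every concentration, plus reagent-free cocultures for background. Draw 6-FP as its own curve, allowing that its upper end may lift. This has been observed with one clone, and yours could differ. In the legend, state the range over which the control stays at background and where, if anywhere, it departs.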